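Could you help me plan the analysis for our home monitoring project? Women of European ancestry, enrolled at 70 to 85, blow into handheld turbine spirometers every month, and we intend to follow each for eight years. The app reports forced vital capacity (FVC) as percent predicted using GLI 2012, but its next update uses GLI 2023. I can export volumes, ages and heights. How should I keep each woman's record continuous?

Most people would first apply a fixed upward correction to the earlier percentages, but the correction changes direction with age. GLI 2023 pooled groups using weights constant across ages, apparently building their shifting mix into its curve. At average height, its FVC prediction overtakes the 2012 European one around 78 in women (91 in men), lowering percent predicted thereafter.

Instead, recalculate every session as 100 × measured FVC / GLI 2023 prediction at that age. Repeat with GLI 2012 Other, and report both if conclusions differ, because reference-driven downward drift can resemble disease.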